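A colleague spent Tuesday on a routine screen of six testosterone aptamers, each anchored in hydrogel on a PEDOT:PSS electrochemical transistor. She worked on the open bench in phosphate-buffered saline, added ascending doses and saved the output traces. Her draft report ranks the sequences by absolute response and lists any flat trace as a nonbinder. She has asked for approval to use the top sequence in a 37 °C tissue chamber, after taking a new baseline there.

Approval should wait for a temperature series. Testosterone is neutral, so these traces report shape change, and a prefolded aptamer can bind invisibly. Warming alters the unbound fold, which could silence or reverse her winner and make a reject useful. A new baseline addresses none of this.

She should titrate all six at 18, 21, 25, 30, 35 and 37 °C, retain the signs, and fit S = Smax·c/(K + c) to output change against concentration. Selection, direction and calibration must come from chamber medium at 37 °C. “Nonbinder” should read “silent under these conditions.”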